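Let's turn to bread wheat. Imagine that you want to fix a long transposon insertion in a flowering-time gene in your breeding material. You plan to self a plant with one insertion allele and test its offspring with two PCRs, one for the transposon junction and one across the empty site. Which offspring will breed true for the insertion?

Don't discard the two-band plants yet. At one T-DNA site in camelina, another hexaploid, homozygotes give a convincing "empty-site" band from a related locus. So check your wheat. Among twelve or more carriers, about a third should lack that band. If few do, sequence each plant's own band and compare it with the junction's genomic sequence, since a sibling's correct read proves nothing about this plant. If all match, suspect an abnormal insertion and try another. If some are off target, redesign the primers and score the family again.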